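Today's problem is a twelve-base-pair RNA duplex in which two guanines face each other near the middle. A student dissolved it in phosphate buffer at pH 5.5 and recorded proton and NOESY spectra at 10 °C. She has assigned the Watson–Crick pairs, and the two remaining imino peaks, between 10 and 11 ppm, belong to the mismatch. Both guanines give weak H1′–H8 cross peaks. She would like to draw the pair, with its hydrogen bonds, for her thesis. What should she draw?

Opposed guanines in a helix often take turns being syn, and that exchange can broaden away the very peak that would reveal it. You learned that a syn H1′–H8 NOE is about ten times stronger than an anti one. Once it broadens, however, both bases look anti. Counting iminos will not rescue you, because an exposed imino can survive in a cold, acidic sample, and one bonded to a carbonyl also appears upfield.

So she should pencil in an exchanging Hoogsteen pair. The anti base donates its imino to O6 of the syn base and its amino to N7. The syn imino faces water.

That drawing remains a hypothesis until she stops the swapping. She replaces one guanine with N1-methylguanosine, which cannot donate an imino and so takes the syn role. In a carbon–proton correlation spectrum, its C8 should lie roughly 4 ppm downfield of helical anti values, and its H1′–H8 NOE should rival cytosine H5–H6.

Could the methyl have imposed that geometry? Yes, so she overlays the imino spectra. The syn imino should vanish while the others barely move.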